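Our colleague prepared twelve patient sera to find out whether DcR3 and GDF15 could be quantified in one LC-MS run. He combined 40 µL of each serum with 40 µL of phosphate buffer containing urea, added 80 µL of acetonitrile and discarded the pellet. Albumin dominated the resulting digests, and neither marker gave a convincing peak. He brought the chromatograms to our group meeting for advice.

Both the diluent and the solvent fraction need changing. Phosphate makes small proteins drop out earlier, while 50% acetonitrile leaves too much albumin dissolved. Raising the solvent alone could therefore lose the markers. He should combine 40 µL of serum with 40 µL of plain water and 120 µL of acetonitrile, reaching 60%, then sonicate, centrifuge and retain the liquid. Acetonitrile supplies partial unfolding itself, so urea is unnecessary and may hinder albumin removal. Support for this window is limited, so he should blot both fractions for each marker.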